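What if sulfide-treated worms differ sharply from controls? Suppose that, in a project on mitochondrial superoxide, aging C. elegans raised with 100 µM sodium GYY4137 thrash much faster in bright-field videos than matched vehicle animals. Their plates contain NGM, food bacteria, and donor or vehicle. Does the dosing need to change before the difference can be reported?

No change is needed. This donor causes a measurement problem when it shares a growth plate with MitoSOX, because it can quench the dye and make worms appear low in superoxide. Your plates hold no dye, and body bends counted under bright-field light do not depend on fluorescence. There is therefore no probe to disable, and a dye compatibility test would add nothing.

Keep dosing on the plates, compare thrashing rates across replicates in the normal way, and report the difference as an effect on movement.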